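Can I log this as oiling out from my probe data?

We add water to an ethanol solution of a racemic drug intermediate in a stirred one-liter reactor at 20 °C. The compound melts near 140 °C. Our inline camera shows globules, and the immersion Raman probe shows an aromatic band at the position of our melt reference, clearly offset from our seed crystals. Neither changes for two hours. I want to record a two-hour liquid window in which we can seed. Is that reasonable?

Examine fresh, wet samples between crossed polarizers before recording any liquid window. Draw them near the feed, from the bulk and from wall deposits, at first clouding and about every ten minutes afterward. Keep them at reactor temperature and rotate the stage, since crystals can be dark at certain angles. Birefringent patches suggest crystallization. Use wet X-ray diffraction for doubtful samples, because very small crystals can escape the microscope.

Your probe distinguishes the globules from your seed form only. A different polymorph may have the melt's band position and grow within the globules without changing their outline. Both instruments would then show steady readings while you seeded an already crystallizing batch.

Don't rely on second harmonic generation here, because many racemates form centrosymmetric crystals that it misses.

Also compare the entire spectrum with the melt after accounting for solvent, especially ethanol's C–H bands. Your window ends when either extra spectral features or order appear. Confirm any new form by diffraction before drying. There is little evidence on how common this is, and batches can differ, so repeat the run.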